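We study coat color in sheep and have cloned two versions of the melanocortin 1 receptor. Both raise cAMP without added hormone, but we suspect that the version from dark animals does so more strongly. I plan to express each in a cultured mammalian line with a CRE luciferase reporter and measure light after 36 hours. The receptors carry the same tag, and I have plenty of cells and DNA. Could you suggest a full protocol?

Bring your first harvest forward to about 9 hours after the transfection mix goes on. Since both receptors are active, prolonged overexpression may take both to the maximum reporter output, concealing a difference as large as threefold. Having to reach the membrane and signal through cAMP is not enough reason to delay.

For that harvest, use 24-well plates with 100 ng of receptor plasmid and 100 ng of reporter per well. Include control wells in which a neutral plasmid replaces the receptor.

As you have material to spare, prepare a second set for 24 hours. Use roughly 6, 12, 25, 50 and 100 ng of each receptor plasmid, extending the range if no plateau appears. Hold the reporter constant and bring every well to the same total DNA with neutral plasmid. Run the whole series, because a single lower dose could still saturate the response.

For every time and dose, calculate:

Induction = receptor signal / neutral control signal at that time.

Relative activity = dark-allele induction / other-allele induction.

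Do not average across conditions. Base your answer on those where both receptors stand well above the control and more DNA or time still increases the signal. If 9 hours gives almost nothing, try a few hours later. If the curves have already flattened and joined, shorten the incubation or reduce the dose.

Next, blot for the tag under exactly the conditions you chose, to check that the receptors are equally abundant. With equal protein, a lead that is visible early and at low doses but disappears at high doses supports greater potency. Matching plateaus cannot show that the receptors are equivalent.

Treat my timing as provisional, since its support is slim and comes from a different system. Your cells might separate the alleles perfectly well at 24 hours. Find the usable range again whenever you change cell line or reporter, and attach the time and dose to each ratio you publish.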